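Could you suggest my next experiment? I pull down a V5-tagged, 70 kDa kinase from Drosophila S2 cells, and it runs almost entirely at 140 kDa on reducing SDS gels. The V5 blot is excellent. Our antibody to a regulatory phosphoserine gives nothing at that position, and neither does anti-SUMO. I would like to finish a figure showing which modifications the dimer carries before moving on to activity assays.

Before you score either modification as absent, take the dimer apart and blot its subunits. A dimer that survives SDS may keep phosphosites and SUMO out of an antibody's reach while displaying its tag perfectly well. Nobody knows how often this happens, but you can check your own kinase.

Repeat the pull-down with phosphatase inhibitors and N-ethylmaleimide, and make five equal aliquots. Treat one as before. Give the other four an extended incubation in 2× loading buffer containing 4% SDS, 200 mM DTT, 20% glycerol, bromophenol blue and 125 mM Tris-HCl at pH 6.8. My first guesses would be 5, 15, 30 and 60 minutes at 95°C.

Use V5 to find the earliest point at which the dimer has nearly gone and the monomer has grown accordingly. Run that aliquot next to your usual preparation with all three antibodies. Look for phosphoserine on the released subunits and singly SUMOylated, V5-positive kinase around 85–90 kDa. Verify the latter with SUMO protease. Include positive controls, heated identically, before trusting any blank lane.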